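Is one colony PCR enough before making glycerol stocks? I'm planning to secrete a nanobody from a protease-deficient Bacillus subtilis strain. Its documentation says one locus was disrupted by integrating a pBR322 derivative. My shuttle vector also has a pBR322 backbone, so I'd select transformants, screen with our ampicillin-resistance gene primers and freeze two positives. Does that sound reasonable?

Not as it stands. A host built that way can carry bla in its chromosome, so untransformed cells may pass your PCR. Your vector may also recombine with the shared pBR322 DNA, giving resistance without free plasmid. Even nanobody primers wouldn't reveal that.

Test the primers on the empty host and replace them if they amplify. Then miniprep several lysozyme-treated transformants and compare the DNA, uncut and digested, with your starting vector. Freeze two that show free plasmid and the whole fragment pattern.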